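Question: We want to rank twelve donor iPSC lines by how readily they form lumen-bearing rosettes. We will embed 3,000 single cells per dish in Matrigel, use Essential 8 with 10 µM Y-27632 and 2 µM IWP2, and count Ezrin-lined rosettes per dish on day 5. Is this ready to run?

Best answer: Most people would ask about drift towards mesoderm, but your IWP2 is there to suppress that.

I would ask about ranking ability on one minimal recipe. Whatever it omits can make good performers seem poor. Capable strains of the yeast Malassezia can make little pigment on plain screening agar, possibly for lack of sulfur, and then darken on other media.

Your cells must survive before they can build a lumen, so you might mark down lines that simply tolerate this medium badly. Essential 8 is albumin-free, and Y-27632 by itself can be inadequate for sparse cells in gel.

Include 1% serum albumin with your two inhibitors for the first 24 hours. That can give survival similar to 10% CloneR, though the mechanism is unsettled and some labs see otherwise. Before the full screen, test a few lines in triplicate with Y-27632 alone, albumin alone, both, and CloneR.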